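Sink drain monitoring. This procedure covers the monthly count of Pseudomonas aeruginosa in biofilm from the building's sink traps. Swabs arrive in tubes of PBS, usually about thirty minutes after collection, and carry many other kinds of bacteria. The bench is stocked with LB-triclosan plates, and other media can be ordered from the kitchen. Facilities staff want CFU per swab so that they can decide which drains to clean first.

Plating these swabs straight onto LB-triclosan could make a heavily colonized drain look lightly affected.

1. Order Vogel–Bonner minimal agar without triclosan. After PBS exposure, living cells can fail on triclosan plates, whereas this medium selects by metabolism.
2. Plate several tenfold dilutions, expecting proportional counts. Never rescale triclosan counts, since losses vary by strain and apparently by density.
3. Calculate CFU/swab as colonies × dilution factor × tube mL ÷ plated mL.
4. Confirm colony identity, and compare a PBS-held culture against plain LB, because recovery from drain samples is unvalidated.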